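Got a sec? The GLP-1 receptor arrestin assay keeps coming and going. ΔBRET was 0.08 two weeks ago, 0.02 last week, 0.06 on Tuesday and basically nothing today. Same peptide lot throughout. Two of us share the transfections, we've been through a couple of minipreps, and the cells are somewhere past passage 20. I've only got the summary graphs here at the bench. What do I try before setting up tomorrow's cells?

My best bet is variable transfection, since both the DNA and the hands have changed. Tonight, thaw an early-passage vial and choose one good prep of each plasmid, ideally a sequenced, low-endotoxin midiprep. Seed a counted number of cells to reach 60 to 80% confluence at transfection, and agree on one DNA ratio and timing.

When you can, pull the raw files for those four runs. Swings in donor counts or basal BRET point to expression, and acceptor fluorescence will help confirm it if you recorded it. Match the dates to prep and person too.

The cells are the next suspect, especially if they've sometimes overgrown. Test for mycoplasma and move to the fresh stock after two or three passages. Then there's the peptide, because even one lot can vary through freeze-thawing and sticking to plastic. Use a fresh aliquot, diluted in low-binding tubes with 0.1% BSA.

For the next run, have both of you transfect the same cell batch with each prep, including donor-only wells. Compare old and fresh peptide at 1 µM, reading for 20 minutes at 37°C, and measure acceptor fluorescence before adding substrate. That separates person, prep and peptide on one plate.

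If everything is flat, repeat with the thawed cells and fresh substrate. Once it works, freezing a large transfected batch in aliquots should keep it steadier.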